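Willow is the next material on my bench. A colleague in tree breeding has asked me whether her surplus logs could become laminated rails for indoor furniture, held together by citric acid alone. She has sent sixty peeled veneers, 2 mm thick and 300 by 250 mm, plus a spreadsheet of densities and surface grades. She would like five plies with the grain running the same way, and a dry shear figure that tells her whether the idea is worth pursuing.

The worst outcome would be to reject her willow because of how I applied the acid. Wetting both mating faces feels thorough, yet in poplar it can make the plies come apart badly. Bonding relies on the acid forming esters with the wood's own polymers across a tight contact. Extra coating might spoil that contact, add steam or damage the wood, though none of those explanations is established. My starting design will therefore have exactly one coated face in each joint.

I'll use her spreadsheet to select smooth, low-density sheets, since they absorb more evenly. Each face is 0.075 m², so at 134 g/m² it needs 10.05 g of 50% aqueous citric acid. For every panel, four sheets get that amount on the upper side and a pencil mark. Their undersides and the entire cover sheet get nothing.

Next comes drying for six hours at 60 °C. I'll lay up the four with pencil marks showing and grain aligned, then put on the cover. With the platens at 180 °C, the cycle is 5 minutes at 1.5 MPa, 10 minutes at 3.0 MPa, 2.5 minutes at 1.5 MPa and 2.5 minutes at 0.5 MPa.

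Once the panels cool, I'll cut them and look for gaps. Brown bond lines won't worry me, but an opening will send me checking for overspray or a sheet laid upside down. Dry shear is breaking load divided by sheared area, and I want at least 1 N/mm².

I can't promise that an unoptimised poplar recipe transfers to willow. Even for poplar, the warning about two coatings rests on qualitative evidence and doesn't distinguish dose from placement. I'll therefore make three panels each with the full amount on one face, half on both and the full amount on both, holding everything else constant. My answer will cover dry, parallel-grain rails only. Wet service or crossed plies would need further trials.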